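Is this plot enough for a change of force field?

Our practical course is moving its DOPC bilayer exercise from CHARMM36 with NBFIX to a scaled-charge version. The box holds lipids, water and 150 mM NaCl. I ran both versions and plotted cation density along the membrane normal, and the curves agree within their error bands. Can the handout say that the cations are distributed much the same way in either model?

Best answer: Yes, it can. Matching curves deserve suspicion when you are comparing calcium binding, because NBFIX can keep calcium off the lipid oxygens while leaving it at the same depth. That situation calls for counting direct contacts. Your only cation is sodium, which differs little between these models, and your statement concerns where the ions are, which is exactly what a profile measures. Keep the overlay with its error bands, note the salt concentration in the caption, and use the sentence as you proposed it.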